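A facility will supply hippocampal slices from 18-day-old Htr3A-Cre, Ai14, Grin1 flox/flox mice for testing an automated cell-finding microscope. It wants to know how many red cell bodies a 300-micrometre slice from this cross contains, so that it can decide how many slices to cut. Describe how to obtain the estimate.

Model answer: Counting by a marker can mislead when the marker is taken to certify a second property, because only some marked cells may have it. Thus cells expressing one plasmid from a mixture often fail to express all the others.

Such a gap exists in this cross. Only about a quarter of red neurogliaform cells lose all synaptic NMDA current, and half keep NMDA/AMPA ratios above 1. A study of receptor function would need calibration, cell-by-cell classification and escapers as controls.

The facility, however, wants red cells, and an escaper is as countable as a null cell. Image representative slices from several mice, count all red cell bodies, and average across animals. No recording or correction is needed.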